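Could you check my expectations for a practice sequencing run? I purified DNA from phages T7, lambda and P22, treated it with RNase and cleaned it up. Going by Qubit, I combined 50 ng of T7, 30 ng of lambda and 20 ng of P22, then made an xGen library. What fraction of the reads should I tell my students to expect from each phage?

Tell them to expect about 50% T7, 30% lambda and 20% P22.

Qubit masses would mislead you if the pool included DNA like that of T4, whose cytosines are hydroxymethylated and glucosylated. The dye appears to register only about a third of such DNA, while single-stranded ligation kits like yours recover it fairly well. As a minority member, it ends up with roughly two to three and a half times its planned share. It is multiple displacement amplification that loses it badly.

All three of your phages have ordinary bases, with at most sparse methylation, so there is no reason to adjust your readings. Proceed in the normal way:

1. Divide each Qubit mass by the 100 ng total to get its expected share.
2. Map the reads to all three references together, setting aside ambiguous matches between lambda and P22.
3. Compare each mapped fraction with its expected share.

Genome length matters only if you want copy shares. If a large gap appears, check the pipetting and repeat the library before calling it bias.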